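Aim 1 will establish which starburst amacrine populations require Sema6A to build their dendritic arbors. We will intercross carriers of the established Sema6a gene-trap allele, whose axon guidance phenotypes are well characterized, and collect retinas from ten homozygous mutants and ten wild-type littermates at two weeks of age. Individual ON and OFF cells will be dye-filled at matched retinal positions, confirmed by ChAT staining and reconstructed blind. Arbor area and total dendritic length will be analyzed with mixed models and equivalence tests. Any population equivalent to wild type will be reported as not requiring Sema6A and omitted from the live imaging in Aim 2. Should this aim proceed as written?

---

What could make a mutant arbor look smaller without a real defect? Retinal position, incomplete fills and mistaken identity come to mind. Positions are matched, ChAT confirms identity, and poor fills should affect both genotypes. Could disturbed stratification confuse ON and OFF cells? Soma position should still separate them. Mixed models handle cells sharing an animal. I would believe a positive result.

Could a population need Sema6A and still look normal? Low power is one route, but equivalence tests with sensible margins would return an inconclusive result. Is two weeks too early? Starburst arbors are largely formed by then, so that worry is small.

Does the mutant actually lack Sema6A? Here I hesitate. A gene trap intercepts splicing and leaves the coding exons in the genome. Some transcripts can skip the cassette and make normal protein, and the amount can vary between tissues. Don't the guidance phenotypes settle this? They show that Sema6A falls below what those axons need. A dendritic arbor might manage on much less.

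Which cells would that mislead me about? ON starburst cells express Sema6A, and I expect a defect there. OFF cells carry its receptor, PlexinA2, and could respond to a little protein from their neighbors. They might test as equivalent in the trap yet be abnormal after complete loss. The plan would then drop them for good. I cannot be sure this allele leaks enough to matter, but nothing in the design would reveal it.

I would not proceed exactly as written. Keep the measurements, but confirm any equivalent population in a germline deletion allele with verified loss of retinal protein. Until then, report that population as unaffected in the gene trap and keep it in Aim 2.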